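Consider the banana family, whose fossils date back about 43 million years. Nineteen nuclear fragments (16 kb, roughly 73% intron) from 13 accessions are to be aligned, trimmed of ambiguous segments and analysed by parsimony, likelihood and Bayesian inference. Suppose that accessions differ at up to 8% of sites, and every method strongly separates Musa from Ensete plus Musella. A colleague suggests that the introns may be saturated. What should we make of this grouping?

The telling figure is the maximum divergence of 8%. Saturation sets in when so many sites have changed repeatedly that further substitutions add little visible difference, and fully randomized DNA sequences differ at about 75% of sites. These sequences are far from that point.

A simple Jukes–Cantor correction turns an observed difference of 8% into roughly 8.5 substitutions per hundred sites, so only about one change in twenty is hidden. Even if every difference lay in the introns, their divergence would be about 11%, correcting to roughly 12%. Unequal rates among sites would raise these estimates somewhat, but most variable positions would still have changed only once. The family's age adds no separate worry, because the observed divergence already reflects what has accumulated over that time. Ambiguously aligned stretches have also been removed, and the likelihood and Bayesian models allow for the few repeated changes that remain.

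Meanwhile, 8% of 16 kb amounts to roughly 1,300 differences between the most distant accessions. That is ample information for resolving the main split among 13 samples, and scattered chance matches would not plausibly outweigh it. Introns are useful at this depth precisely because they vary enough to record the branching.

The colleague can be reassured that these introns are not saturated. We should accept the grouping as well supported, with Ensete and Musella forming one lineage and Musa the other.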